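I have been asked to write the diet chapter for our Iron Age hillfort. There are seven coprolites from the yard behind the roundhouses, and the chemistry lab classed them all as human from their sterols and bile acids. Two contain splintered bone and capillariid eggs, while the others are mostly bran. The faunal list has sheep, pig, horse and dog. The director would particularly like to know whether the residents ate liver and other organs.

The usual course would be to accept the chemistry and read all seven as human meals, but human-looking lipids can occur in coprolites full of dog DNA. With dogs in that yard, my evidence for eating liver could really be their scraps. How often this happens is unknown, so I need to check these pieces directly.

The two bony ones go first, but the five bran-rich ones need testing too, since dogs can eat porridge. I will request shotgun sequencing from about 0.25 g of each interior, at 2–4 million reads. After deduplicating reads of at least 24 bases, I will assign them by lowest common ancestor against a broad database and calculate dog reads over dog plus human reads. Lacking a validated cutoff, I need blanks, yard sediment and securely attributed coprolites for comparison. I must also look for short fragments and terminal C-to-T damage, and consider dog meat or contamination.

Where authenticated DNA agrees with the lipids, I can describe human meals. Dog-dominated pieces get reported separately as conflicting and possibly canine, and failures remain "producer unconfirmed."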